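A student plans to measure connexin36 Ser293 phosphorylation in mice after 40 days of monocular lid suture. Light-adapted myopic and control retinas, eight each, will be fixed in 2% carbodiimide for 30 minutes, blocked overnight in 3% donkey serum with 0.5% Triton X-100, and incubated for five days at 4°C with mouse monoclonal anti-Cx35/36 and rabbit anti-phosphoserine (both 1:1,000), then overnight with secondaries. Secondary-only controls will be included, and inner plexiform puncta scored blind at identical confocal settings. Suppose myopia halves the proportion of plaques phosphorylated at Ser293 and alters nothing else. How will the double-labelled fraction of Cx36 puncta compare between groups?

The double-labelled fraction would halve if the rabbit antibody reported only phospho-Ser293. Could it bind anything else? A general anti-phosphoserine antibody will, by design. Scoring only Cx36-positive puncta excludes distant signal, but other Cx36 serines and neighbouring phosphoproteins fall within the same confocal spot. Plaques lacking Ser293 phosphate can therefore still score positive, and neither blinding nor secondary-only controls will reveal this. Although both groups share that background, it compresses their difference. Measuring the halving requires a phospho-Ser293-specific antibody, checked by phosphatase treatment and peptide competition. With the antibody as described, the myopic fraction will probably fall by considerably less than half, and may be indistinguishable from the control.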